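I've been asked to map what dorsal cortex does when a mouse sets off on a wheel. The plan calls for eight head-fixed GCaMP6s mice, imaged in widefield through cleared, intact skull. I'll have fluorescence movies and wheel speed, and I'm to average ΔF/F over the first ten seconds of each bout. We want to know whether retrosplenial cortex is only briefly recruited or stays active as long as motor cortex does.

A brief rise followed by a sag would look like an answer, but I'd get that shape with no calcium indicator at all. Under cleared skull, plain GFP brightens quickly when running starts and then slowly dims, probably because absorption by blood changes. I could overstate the recruitment and invent a suppression after it.

So my animal request needs two or three GFP-only mice, with the same expression pattern, surgery and optics, running similar bouts. I'll put them through identical processing and plot onset averages for both regions, before and after our correction. Only that will tell me how much of our signal is artifact.

I'll ask whether we can switch both groups to glass windows, which largely remove the fast brightening. The dimming survives under glass, though, and my question depends on those later seconds, so the GFP mice stay either way.

I'll judge early and late periods separately. Where the GCaMP response clearly exceeds the corrected GFP response, I'll call it calcium. If the late declines are comparable, I won't claim that retrosplenial activity fades.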